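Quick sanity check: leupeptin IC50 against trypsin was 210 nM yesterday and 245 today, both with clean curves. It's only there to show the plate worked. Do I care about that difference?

No, that's about a 17% difference, well within normal day-to-day variation for an enzyme IC50. With clean curves and your usual signal window, accept both plates and carry on.

Keep logging the value, and use roughly twofold either side of your typical IC50 as a working limit until you have enough runs to set your own. A steady drift in one direction would be the cue to make fresh leupeptin and check the trypsin and substrate stocks.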